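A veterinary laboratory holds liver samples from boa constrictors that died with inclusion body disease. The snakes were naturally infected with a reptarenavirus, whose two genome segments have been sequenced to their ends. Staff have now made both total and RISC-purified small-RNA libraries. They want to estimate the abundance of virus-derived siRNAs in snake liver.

Begin with the sources of short viral RNA. Dicer cuts duplexes into pieces near 22 nt on both strands, often working inward from an end. Real siRNAs can therefore cluster at termini.

Termini can also supply another population. In the mammalian arenavirus LCMV, probable mRNA-end fragments carry one non-templated G followed by 19 terminal nucleotides. They appear largely Dicer-independent, survive RISC purification, and have longer variants reaching 21 nt.

It follows that the 21–23-nt total, T, may contain G-bearing terminal reads, F, alongside other reads, U. Size and purification cannot separate these, and masking termini would sacrifice likely siRNAs. The useful distinction is the extra base, so the analysis must preserve it.

1. Map 18–32-nt reads to boa and complete viral sequences together. Run STAR locally, requiring 16 matched bases and a mismatch fraction no greater than 0.1. Disable splicing and set length-scaled score and match thresholds to zero. Because termini resemble each other, keep multimappers and count each once.
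2. Permit up to three soft-clipped bases and add them to the aligned length. Otherwise, a G-bearing 21-mer is recorded as a 20-mer.
3. Tabulate abundant reads by position, strand, length and extra bases. The evidence comes from LCMV alone, so adopt the filter only if this table shows similar fragments.
4. Flag reads starting at any of the four segment ends with a non-templated 5′ G. Reverse-strand records show a trailing C, and some references already include the base.
5. Calculate U = T − F across both strands.
6. Report 1,000,000 × U ÷ host miRNA reads. Repeat with T, since F may include true Dicer products.

Finally, seek a peak near 22 nt on each strand. Tally 5′ positions modulo 22 by strand, across each segment and within its terminal 100 nt, checking that no single sequence creates the leading register. Compare Dicer-deficient material if any exists. Without a peak, U represents only candidate siRNA-sized reads.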